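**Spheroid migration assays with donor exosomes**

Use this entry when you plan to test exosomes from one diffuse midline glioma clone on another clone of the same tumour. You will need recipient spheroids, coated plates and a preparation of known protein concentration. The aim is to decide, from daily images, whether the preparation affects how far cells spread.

1. Select a GW4869 dose that reduces exosome release but preserves viability, because dying cells also migrate poorly.
2. Run drug and vehicle together, each with and without donor exosomes. Sibling exosomes partly restore drug-slowed migration despite having no detectable effect on untreated migration, so addition alone misses their activity.
3. Maintain the inhibitor and normalise migrated area to starting area, since spheroid sizes vary.
4. Compare drug plus exosomes against drug alone, because recovery stops short of untreated levels. Record any rescue as activity in inhibited cells.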